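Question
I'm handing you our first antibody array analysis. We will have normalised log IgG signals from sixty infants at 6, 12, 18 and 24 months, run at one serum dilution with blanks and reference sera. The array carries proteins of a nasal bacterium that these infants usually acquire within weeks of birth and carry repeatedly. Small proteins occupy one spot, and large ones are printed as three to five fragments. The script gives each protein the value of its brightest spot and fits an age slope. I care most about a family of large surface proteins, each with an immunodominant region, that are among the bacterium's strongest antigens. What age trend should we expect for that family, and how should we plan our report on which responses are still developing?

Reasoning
Repeated carriage should build antibody, so a rising trend is the natural guess, but the timing matters. Could maternal IgG produce an early fall instead? With a half-life of three to four weeks, only about one percent remains at six months, so it is unlikely to dominate. Could the infants be slow to start? They usually meet this bacterium within weeks and can respond to proteins at that age, so your first sample follows four or five months of exposure to some very strong antigens.

That makes the top of the measuring range the concern. A fluorescent array typically spans two or three useful orders of magnitude, while antibody levels across antigens can span more. At a dilution that reveals ordinary responses, an immunodominant fragment may already be near its ceiling at six months, and your script will select exactly that fragment.

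Suppose it reads 55,000 at six months and 60,000 at two years, while a neighbouring fragment climbs from 1,000 to 16,000. The script reports about a tenth of a doubling and discards four doublings elsewhere on the same protein. A small, weaker antigen making that same climb would be labelled as still developing, while your family would be labelled mature. Blanks and normalisation cannot recover the discarded information. Even without saturation, an early plateau against the dominant region would hide later spreading to other regions.

I therefore think your family will probably look high and nearly flat in the current output, although the responses may well be growing. Saturation remains a risk until you test it.

For the report, fit age slopes to every fragment separately, allowing for repeated samples from each infant. Also rerun the four sera from about eight infants at tenfold and hundredfold further dilutions, to see whether the brightest spots separate by age. Describe rising weaker fragments as a broadening response and separation on dilution as a strengthening one. Until then, label bright, flat spots as unresolved, and do not list that family as having finished developing.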